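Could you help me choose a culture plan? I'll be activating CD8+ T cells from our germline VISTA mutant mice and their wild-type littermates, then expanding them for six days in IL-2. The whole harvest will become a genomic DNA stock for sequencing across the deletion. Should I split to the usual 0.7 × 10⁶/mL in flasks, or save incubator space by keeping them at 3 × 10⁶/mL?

You're comparing genotypes after a period of culture, and growth conditions can change cells enough to hide a real difference. There is a case very close to yours. Activated mouse CD8+ cells lose surface VISTA within a day of reseeding below about 3 × 10⁶/mL, although dense cultures retain it. Nobody knows why, but it can leave wild-type cells staining like knockouts.

To mislead you, however, that loss has to reach your readout. Your wild-type cells may well lose the protein from their surface, but you are sequencing an inherited deletion, and its boundaries will be the same at either density. All you need from the culture is plenty of healthy cells, and crowded blasts exhaust their medium quickly. Split to 0.7 × 10⁶/mL and extract the DNA as usual.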